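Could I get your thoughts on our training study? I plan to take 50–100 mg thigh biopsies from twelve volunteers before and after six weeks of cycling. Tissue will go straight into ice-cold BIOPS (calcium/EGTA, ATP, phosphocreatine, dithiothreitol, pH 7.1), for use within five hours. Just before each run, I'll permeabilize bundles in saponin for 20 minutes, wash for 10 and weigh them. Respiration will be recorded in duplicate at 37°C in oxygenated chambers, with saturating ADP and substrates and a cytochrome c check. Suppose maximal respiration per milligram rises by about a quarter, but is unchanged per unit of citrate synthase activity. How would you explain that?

I'm looking at two ratios. If respiration per milligram rises by a quarter while respiration per unit of citrate synthase stays flat, citrate synthase per milligram must also have risen by about a quarter. That suggests more mitochondria, but I want to check what else differs between the visits.

Could the weight be responsible? Training changes muscle water and glycogen, and blotting varies. An error in a shared weight would inflate both measurements and vanish from their ratio, mimicking this pattern. However, the same tissue would have to weigh 20% less after training. Permeabilized, washed bundles have equilibrated in the same solutions, and any training effect on hydration is probably a few percent, if anything making them heavier.

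I also wonder whether the assay treats both biopsies equally. Five hours in cold BIOPS is well tolerated, and the cytochrome c check would flag unequal outer membrane damage. Trained bundles use oxygen faster, so diffusion limitation would not cancel, but oxygenated chambers guard against it, and it would shrink the gain.

Finally, citrate synthase is only a proxy for mitochondrial content. Still, a rise of this size is typical of six weeks of cycling, and I see no reason to suspect that it has parted company with content here.

I would explain the result as training having increased mitochondrial content by roughly a quarter, with no detectable change in maximal respiration per unit of mitochondrial material. The muscle has gained oxidative capacity by building more respiratory machinery of similar performance.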